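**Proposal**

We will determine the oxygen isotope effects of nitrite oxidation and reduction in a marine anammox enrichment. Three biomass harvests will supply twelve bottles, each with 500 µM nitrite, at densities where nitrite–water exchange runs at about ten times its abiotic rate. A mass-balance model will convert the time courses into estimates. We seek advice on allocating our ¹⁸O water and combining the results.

**Review**

The wanted quantities will be inferred beside a fast process whose mathematical form is taken on trust. Errors in such a form are usually paid for by the parameters left free. Dengue prevalence estimated without confirmed diagnoses can read high, for instance, probably because the calculation turns unacknowledged differences between clinics into cases.

Your exposure is the exchange term. Heavier water can make the fitted oxidation effect more negative and the reduction effect larger, probably by magnifying missed exchange. The evidence is limited to one culture, but a joint fit to two extremes risks building several per mil of bias into your constants.

Divide every harvest among unlabelled, +25, +55 and +110‰ water, so that intermediate levels can separate trend from scatter. Fit the twelve bottles individually, and plot all estimates against water δ¹⁸O, not exempting the combined nitrate term. Combine them only if they are flat. If they drift, try several common fixed exchange rates and report what remains as model uncertainty.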